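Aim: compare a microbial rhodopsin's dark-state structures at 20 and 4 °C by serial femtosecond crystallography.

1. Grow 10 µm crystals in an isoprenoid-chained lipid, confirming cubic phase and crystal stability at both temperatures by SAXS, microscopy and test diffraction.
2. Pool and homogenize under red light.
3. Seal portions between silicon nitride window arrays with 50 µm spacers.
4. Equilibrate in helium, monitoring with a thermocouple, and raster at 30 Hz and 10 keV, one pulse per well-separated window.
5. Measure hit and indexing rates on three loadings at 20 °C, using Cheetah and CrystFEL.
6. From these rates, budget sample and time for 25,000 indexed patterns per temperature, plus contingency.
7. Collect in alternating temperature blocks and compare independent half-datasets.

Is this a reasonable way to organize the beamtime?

The budget takes rates measured at 20 °C and applies them at 4 °C, so we need to ask whether cooling could change the yield of useful patterns. The obvious route is the lipid. Monoolein can form a lamellar crystalline phase in the cold, damaging crystals and adding strong background. Here, though, we have an isoprenoid-chained host, and both the cubic phase and crystal diffraction are confirmed at each temperature, so that concern has little force.

Could delivery change instead? In an extrusion injector, colder and stiffer material could flow differently and alter the hit rate. Our crystals sit still between windows, where hits depend mainly on crystal density, crystal size and layer thickness. One homogenized pool and identical spacers hold these steady. A small thermal contraction of the unit cell should fall within normal indexing tolerances. For a rough sense of scale, if one pulse in ten gives an indexed pattern, 25,000 patterns take about 2.3 hours before chip exchanges, and contingency can absorb a modest shortfall.

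Next we ask whether anything could masquerade as a structural effect of temperature. Helium could dry the samples unequally, but they are sealed. Stray light could populate intermediates that last longer in the cold, but red-light handling limits excitation for a typical microbial rhodopsin, and there is no pump laser. Each well-separated window receives one femtosecond pulse, so heating or damage from earlier shots is unlikely to matter. Equilibration with a thermocouple supports the assigned temperatures, alternating blocks spread beam and detector drift across both conditions, and the half-datasets show how large a difference noise alone can produce.

I would go ahead as planned. The risk that the warm pilot misrepresents the cold collection looks low, because the likely causes are either checked directly or removed by the sealed, stationary mounting. I am fairly confident in this organization of the beamtime, although very subtle structural changes could remain below the noise.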